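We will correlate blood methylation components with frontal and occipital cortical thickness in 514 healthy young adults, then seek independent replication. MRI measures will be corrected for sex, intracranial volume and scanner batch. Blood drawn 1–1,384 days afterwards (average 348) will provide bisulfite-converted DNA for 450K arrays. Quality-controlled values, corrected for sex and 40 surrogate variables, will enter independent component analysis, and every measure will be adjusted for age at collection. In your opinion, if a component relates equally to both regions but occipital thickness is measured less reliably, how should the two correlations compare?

The natural expectation is that both correlations will have the same sign, with the occipital one closer to zero. Random measurement error adds variance to thickness without adding covariance with methylation, so an observed correlation shrinks in proportion to the square root of the measure's reliability. For illustration, a true correlation of 0.20 would appear as about 0.19 with a frontal reliability of 0.9, and about 0.15 with an occipital reliability of 0.6.

The feature that might disturb this is the delay before blood collection, which averages almost a year and reaches nearly four. Methylation could drift in that time, making the sample an imperfect record of its state at scanning. To change the comparison, however, drift would have to weaken the frontal association more than the occipital one. Each participant supplies one methylation score and one scan, so the delay is identical for both regions. Given that the component relates equally to them, drift should reduce both correlations by about the same factor and leave their ratio intact. Adjusting each measure for age at its own collection also removes the average age trend. The delay may cost some power, but it gives no reason to expect a different ordering.

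The gap itself may be modest. With 514 participants, each correlation has a standard error of roughly 0.04, so a small difference could disappear or reverse in a particular sample. A significant frontal result beside a nonsignificant occipital one would consequently not establish regional specificity. That claim would require a direct comparison of the dependent correlations, allowing for their reliabilities.

The original expectation holds. The occipital correlation should be weaker, by roughly the square root of the ratio of the two reliabilities, even though the underlying relationships are equal.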